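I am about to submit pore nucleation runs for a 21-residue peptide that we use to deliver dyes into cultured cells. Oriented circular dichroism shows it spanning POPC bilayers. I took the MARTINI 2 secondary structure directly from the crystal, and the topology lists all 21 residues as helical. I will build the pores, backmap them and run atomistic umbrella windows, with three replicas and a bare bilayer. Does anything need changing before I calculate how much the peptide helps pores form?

Go ahead as planned. Copying a crystal assignment causes trouble when it puts a turn into a peptide that spans the membrane as a helix. That hinge permits long-lived U shapes, which carry through backmapping and raise the pore free energy. All 21 of your residues already have helical assignments, so there is no hinge to remove.

Combine the windows by weighted histogram analysis and compare with the bare bilayer. Labs have had mixed results with this kind of preparation, so confirm as usual that your peptides line the pore and their tilts settle.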